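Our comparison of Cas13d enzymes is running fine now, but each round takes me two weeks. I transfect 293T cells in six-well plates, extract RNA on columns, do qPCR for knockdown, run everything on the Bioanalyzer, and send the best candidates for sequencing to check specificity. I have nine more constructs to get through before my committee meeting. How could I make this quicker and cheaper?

I would run all nine together in 96-well plates and go straight from lysate to RT-qPCR, which should give you a ranking within a week.

- Reverse transfect about 20,000 cells with 100 ng of DNA per well, in triplicate. Include untargeted mCherry, a non-targeting guide for each enzyme and your current best as a reference. PEI is cheap and works well in 293T.
- Image mCherry at fixed exposure before lysis. Using your most abundant target, favour enzymes that lose the least signal against their own non-targeting control at similar knockdown.
- Harvest at 48 hours with a direct lysis kit that includes DNase. Check it once against column RNA, and include no-RT controls.
- Start a second transfection a day or two later for an independent repeat.
- Save columns and the Bioanalyzer for sequencing quality control on the best three. Don't rank or reject orthologs on rRNA fragments, since one can spare rRNA yet disturb more genes. Transfect a parallel 24-well plate and freeze it in lysis buffer at −80°C, so those samples are already waiting.
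- Sequence the finalists in one batch with 3′ RNA-seq, which is cheaper and sufficient for differential expression. Book the slot now, since it will probably be your longest wait.

If you have a flow cytometer, targeting GFP alongside untargeted mCherry is cheaper still and reveals collateral activity in the same well. Just confirm the winners on an endogenous target. Should sequencing run late, replicated knockdown and mCherry retention will give your committee plenty to discuss.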